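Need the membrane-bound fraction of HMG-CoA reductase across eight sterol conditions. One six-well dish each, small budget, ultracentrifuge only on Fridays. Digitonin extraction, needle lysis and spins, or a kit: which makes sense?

I'd use digitonin. It's cheap, needs only a benchtop centrifuge and handles eight samples easily. Full-length reductase is an integral ER protein, though, so sterols mainly change its abundance. If that's your question, whole-cell lysates may be enough.

Pool two or three wells per condition and resuspend in 150 µl of cold 20 mM HEPES pH 7.4, 150 mM NaCl and 0.02% digitonin, with protease inhibitors including leupeptin and ALLN. Leave for 10 minutes on ice, spin at 2,000 g for five minutes and save the cytosol. Wash, extract the pellet in an equal volume of 1% Triton buffer for 30 minutes, and clear at 7,000 g. Titrate digitonin on spare cells first, aiming to release GAPDH while retaining calnexin.

Warm samples at 37°C for 20 minutes in sample buffer with 4 M urea, since boiling aggregates reductase. Look for the 97 kDa band, using sterol-depleted cells as your positive control.

Needle lysis followed by 1,000 g and 100,000 g spins is better for activity assays or measuring dislocation into the cytosol, in which case harvest on a Friday. The ATPase p97 drives dislocation and might keep working after lysis, so if cytosolic reductase is unexpectedly high, compare lysis buffer with and without its inhibitor NMS-873 (10 µM). A kit adds little for the cost.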